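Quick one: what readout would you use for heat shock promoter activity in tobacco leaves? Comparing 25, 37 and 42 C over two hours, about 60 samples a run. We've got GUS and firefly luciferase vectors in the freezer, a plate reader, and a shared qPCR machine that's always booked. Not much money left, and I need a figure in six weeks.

I'd use GUS with the fluorometric MUG assay. It's cheap and tolerates 42 C, whereas firefly luciferase is heat-inactivated and would understate induction.

Agroinfiltrate leaves, ideally with intron-containing GUS to exclude bacterial activity. After two or three days, float discs on prewarmed buffer for up to two hours, then allow two hours at 25 C for translation to catch up. Split each leaf across all temperatures, use five or six plants, and include 35S-GUS as a control.

Assay extracts with 1 mM MUG at 37 C, stop with 0.2 M sodium carbonate, read at 365 nm excitation and 455 nm emission, and normalize to protein.

If your reader lacks fluorescence, use p-nitrophenyl glucuronide at 405 nm. Save qPCR for confirming timing in a few frozen samples, and sow plants today if you have none.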